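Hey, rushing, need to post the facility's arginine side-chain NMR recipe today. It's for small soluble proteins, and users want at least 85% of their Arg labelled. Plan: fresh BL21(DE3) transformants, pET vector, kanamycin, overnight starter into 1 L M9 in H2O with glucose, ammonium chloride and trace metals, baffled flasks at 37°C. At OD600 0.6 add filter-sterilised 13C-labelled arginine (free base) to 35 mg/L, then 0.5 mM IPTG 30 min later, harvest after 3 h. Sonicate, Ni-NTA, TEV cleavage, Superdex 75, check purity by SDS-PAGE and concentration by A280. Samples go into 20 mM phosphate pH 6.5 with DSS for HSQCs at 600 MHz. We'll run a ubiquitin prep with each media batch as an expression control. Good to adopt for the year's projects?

The number that matters here is how much arginine the culture needs after you add it. BL21(DE3) makes its own, so high labelling depends on external arginine suppressing synthesis until harvest. Your 35 mg/L is about 0.2 mM. As a rough estimate, growth from OD600 0.6 to 2 adds 0.5 to 0.6 g of dry cells per litre, requiring 25 to 30 mg of arginine for protein alone. Polyamine synthesis takes more, and denser growth or an arginine-rich target could exhaust the supply. The cells would then carry on making your protein with unlabelled arginine.

Suppression may also be incomplete before the label runs out. Arginine inhibits the first enzyme of its pathway, but B strains repress the biosynthetic genes less effectively than K-12 strains, and existing enzymes persist after addition. With an 85% target, you have little room for that dilution.

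Other concerns look smaller. Plentiful ammonium keeps the main arginine catabolic pathway low, limiting scrambling. This little free base will not disturb the M9 buffer. Leaky expression before addition should contribute only a small share of the final protein, and pH 6.5 is fine for carbon HSQCs of the side chains.

Unfortunately, none of your checks would reveal poor incorporation. SDS-PAGE, A280 and ubiquitin yield would all look normal, and a half-labelled sample would still give clean peaks in the right places, only weaker. The shortfall could go unnoticed all year.

I would post the recipe as provisional, with two changes. Raise the labelled arginine to roughly 150 to 200 mg/L, and measure incorporation by mass spectrometry on the ubiquitin control and a representative target before promising 85%. Arginine-containing peptides will give the labelled fraction directly, and you can lower the dose later if the results allow. I am fairly sure that 35 mg/L leaves too little margin for a general recipe, though some preps might pass, and only the measurement will show whether the higher dose is enough.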